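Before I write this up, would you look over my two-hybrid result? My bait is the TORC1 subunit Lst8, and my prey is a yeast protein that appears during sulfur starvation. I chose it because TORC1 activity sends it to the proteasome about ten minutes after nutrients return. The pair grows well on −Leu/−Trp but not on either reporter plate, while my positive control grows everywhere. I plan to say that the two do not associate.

Reporting no association could mistake absent prey for absent binding, because your agar supplies the nutrients that trigger its removal. Repeat the spotting on agar containing 75 µM MG-132 to inhibit the proteasome, 0.003% SDS for uptake and 0.5% DMSO, alongside plates lacking only the inhibitor. Give your usual strain three days at 30°C, and look for selective growth beyond the negative control. Skip rapamycin, which perturbs your bait and arrests growth at stabilizing doses. These concentrations rest on limited evidence, so accept another negative only if a blot shows more prey.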